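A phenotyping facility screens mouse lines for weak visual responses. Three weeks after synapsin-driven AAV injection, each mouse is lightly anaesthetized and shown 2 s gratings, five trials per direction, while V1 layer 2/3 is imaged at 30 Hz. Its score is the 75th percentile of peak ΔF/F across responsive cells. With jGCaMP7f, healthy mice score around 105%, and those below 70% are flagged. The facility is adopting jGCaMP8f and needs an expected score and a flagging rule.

Expect healthy mice to score about 0.4 times the old value, or roughly 40%, and retire the 70% cutoff. Keeping it, or trimming it to 60%, would flag typical healthy animals.

This surprises most people, because jGCaMP8f, 8m and 8s all give larger single-spike responses than jGCaMP7f. However, frames arrive 33 ms apart and miss brief peaks. Faster decay and a more linear response probably also limit build-up during spike trains. Amplitude norms must therefore be transferred using measurements at a matching stimulus and frame rate.

1. Match the analysis. Subtract 0.7 times the neuropil signal and compute (F − F0)/F0, averaging F0 over the 0.7 s before the stimulus. Take each cell's peak during its preferred stimulus, retaining five trials and consistent inclusion rules.
2. Multiply the benchmark by the ratio of new to old indicator. Relative to jGCaMP7f, use about 0.4 for jGCaMP8f, 0.85 for jGCaMP8m and 1.9 for jGCaMP8s.
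3. Select cells with a stimulus-evoked increase by one-way ANOVA at P < 0.01. An inherited ΔF/F floor would discard real responses. For decay measurements, also require a trial-averaged peak four standard deviations above baseline.
4. Derive the flagging limit from per-animal scores of healthy jGCaMP8f mice. The ratios rest on limited evidence and say nothing about variation between animals. Give responsive fractions their own norms too, since jGCaMP8m and 8s reveal more responsive cells.
5. Check for missed peaks by imaging a narrower field at about 120 Hz, keeping every fourth frame and comparing amplitudes. Treat blank periods identically, because noise also inflates maxima. Sampling may explain only part of the gap, so faster scanning may not close it.

Remeasure the ratio for awake animals, time-averaged scores, or other frame rates, stimuli, cell types or expression methods.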